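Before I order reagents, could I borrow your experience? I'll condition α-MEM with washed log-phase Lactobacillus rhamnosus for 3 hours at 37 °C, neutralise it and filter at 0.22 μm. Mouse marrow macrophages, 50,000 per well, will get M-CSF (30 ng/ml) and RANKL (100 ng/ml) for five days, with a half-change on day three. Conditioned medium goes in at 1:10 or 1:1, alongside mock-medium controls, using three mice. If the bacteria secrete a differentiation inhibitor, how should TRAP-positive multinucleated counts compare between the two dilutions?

M-CSF keeps the macrophages alive and dividing, while RANKL drives them to become TRAP-positive and fuse. Your count therefore depends on having enough healthy precursors as well as on differentiation, so I'd ask whether the conditioned medium could simply kill them.

The main hazards from lactobacilli would be acid, spent medium and live bacteria. You're neutralising the acid and filtering out the bacteria, and washing removes the broth. Three hours should leave most nutrients intact, and even at 1:1, half the medium is fresh. Macrophages in M-CSF tolerate moderate neutralised lactate well. Substantial killing seems unlikely, then, and it would be obvious as bare wells when you count, whereas inhibition leaves plenty of attached mononuclear cells.

So if an inhibitor is secreted, expect the fewest TRAP-positive multinucleated cells at 1:1, which delivers about five times as much as 1:10. The 1:10 wells should fall between those and their mock controls, possibly close to mock. Keep final cytokine concentrations equal, maintain each dilution at the day-three change, and compare within each mouse.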